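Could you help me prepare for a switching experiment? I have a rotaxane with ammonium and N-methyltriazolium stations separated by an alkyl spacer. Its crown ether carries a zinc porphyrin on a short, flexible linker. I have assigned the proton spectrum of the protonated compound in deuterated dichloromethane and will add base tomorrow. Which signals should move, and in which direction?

Expect the triazolium N–CH₃ to move downfield by about 0.6 ppm, although it moves upfield in porphyrin-free shuttles. Your dication is probably tightly folded, with the porphyrin already shielding the vacant triazolium. Shuttling disrupts that contact, and the methyl loses more shielding than the crown supplies.

Judge ring position from other signals. Look for about +1.5 ppm at the triazolium C–H, +0.7 ppm at its adjacent CH₂, and −1.2 ppm at the CH₂ groups flanking the ammonium, where positive means downfield. If these agree, the ring has moved.

Then switch a porphyrin-free analogue, whose methyl should move upfield. In your own compound, changes of 0.1–0.4 ppm far from either station would also suggest folding.

If you need geometries, search conformers of both states repeatedly, keeping closed, half-open and open forms. Rank them by gas-phase DFT energy plus thermal and solvation free energy terms, and check that the populated ones explain your shifts.

The folding explanation rests mainly on calculations, so trust the downfield direction more than its size or cause.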